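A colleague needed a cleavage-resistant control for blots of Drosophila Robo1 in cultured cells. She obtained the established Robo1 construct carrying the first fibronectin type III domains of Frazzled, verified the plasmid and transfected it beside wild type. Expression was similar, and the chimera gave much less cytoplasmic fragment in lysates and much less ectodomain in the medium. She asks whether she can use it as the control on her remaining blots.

Yes, she can. This swap causes trouble when it is transferred to Robo3, where, in cultured cells, cleavage persists and detectable binding to the surface-promoting partner RPTP69d is lost. Moving it to a paralog would call for mapping that receptor's cut and checking partner binding. Her receptor is Robo1, for which the design was established, and her lysates and medium agree that it works. She should carry on, running wild type alongside it and reporting fragment divided by fragment plus full-length protein as usual. No redesign is needed.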